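Have you ever wondered what leaves in your waste? When food bacteria are counted by sequencing one marker gene, some species yield mostly reads from a sister gene. Filter those out as mistakes, and the community appears to belong to their neighbours.

Likewise, people who burst Staphylococcus cells to extract all of certain surface peptides get less than by washing whole cells. The peptides may stick to cell contents and depart with the debris. Both cleanups apparently take signal along with the nuisance.

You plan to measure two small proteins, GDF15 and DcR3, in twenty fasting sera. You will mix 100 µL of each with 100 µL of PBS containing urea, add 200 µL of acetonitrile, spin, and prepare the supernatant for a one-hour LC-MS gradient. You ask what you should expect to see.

Your spin is also a filter, and it removes anything insoluble, wanted or otherwise. Think of the pellet as your rejected reads or cell debris. I expect plenty of leftover albumin and weak marker signals, which you might misread as low serum levels.

The analogies cannot supply the reason to change your diluent. Salt makes these markers precipitate with less acetonitrile, so they are leaving before albumin has cleared. This is unexplained, and rests on qualitative blots. Replace the PBS with 100 µL of water and raise the acetonitrile to 300 µL, making 60%. Drop the urea, because acetonitrile already loosens protein structure. Then blot each marker separately in both fractions of a spare serum before committing your twenty.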